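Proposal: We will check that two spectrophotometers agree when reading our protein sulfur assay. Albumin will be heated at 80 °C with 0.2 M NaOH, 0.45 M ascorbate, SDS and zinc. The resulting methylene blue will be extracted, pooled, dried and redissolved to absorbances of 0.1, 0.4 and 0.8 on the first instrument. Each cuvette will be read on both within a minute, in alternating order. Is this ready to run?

Review: Fading between readings is the obvious worry, but the short interval and alternating order dispose of it.

Less obvious is the concentrated, unvaried additive in the digest. Anything so plentiful may impede the process it should assist, much as high salt weakens certain antibody stains of plant tissue, probably by disturbing binding. Indeed, ascorbate markedly depresses sulfide yield in NaOH at 80 °C, and anyone measuring the protein's sulfur should heat it with just alkali, SDS and zinc.

To mislead you, however, that loss would have to enter the comparison. You set the dye concentration afterwards, and both instruments see the same cuvette. Recovering less sulfide per milligram can neither create nor conceal a disagreement between them. Go ahead as proposed, and compare the paired readings at each absorbance.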